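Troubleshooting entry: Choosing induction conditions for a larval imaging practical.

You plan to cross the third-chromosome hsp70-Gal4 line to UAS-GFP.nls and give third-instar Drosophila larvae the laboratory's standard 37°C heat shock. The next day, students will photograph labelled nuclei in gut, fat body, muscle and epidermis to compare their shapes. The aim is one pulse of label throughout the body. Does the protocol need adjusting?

No adjustment is needed. Heat matters when this driver is used with UAS-hid to remove salivary glands from larvae that must stay alive. That job relies on its unheated activity, which is detectable only in the glands, and a shock would switch on the death gene throughout the animal.

Here the transgene is a harmless reporter, and widespread expression is what the class needs. Expect the glands to be green beforehand, which has no bearing on nuclear shape elsewhere. Give the standard shock, allow overnight recovery and image as planned.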